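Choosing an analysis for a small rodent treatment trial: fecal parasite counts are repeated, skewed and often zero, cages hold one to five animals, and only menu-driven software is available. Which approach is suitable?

I'd use a negative binomial mixed model, available through menus in SPSS or jamovi's GAMLj module. It handles skew and usually the zeros too.

1. Enter raw counts, one row per animal per day, with log fecal weight examined as an offset if it varies.
2. Fit treatment, categorical day and their interaction, with random intercepts for cage and animal. Unequal cage sizes are fine.
3. Check residuals and report count ratios with 95% confidence intervals.

If treatment was assigned by cage, cages are your replicates. With few cages, or a model that won't converge, calculate each animal's area under the shedding curve, average within cages, and compare groups by exact Mann-Whitney test. With equal groups, you need at least four cages each to reach two-sided significance.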